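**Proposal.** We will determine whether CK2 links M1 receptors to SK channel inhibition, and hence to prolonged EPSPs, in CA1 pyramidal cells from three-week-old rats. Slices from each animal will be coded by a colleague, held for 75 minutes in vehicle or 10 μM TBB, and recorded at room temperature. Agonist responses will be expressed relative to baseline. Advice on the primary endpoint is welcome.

**Review.** Observer bias would be the standard objection, but coding the slices answers it. My concern is that the inference rests on the difference made by one blocker. Such a difference includes everything the blocker does to the endpoint, intended or otherwise. In binding assays, excess unlabelled antibody fragment can displace a peptide-bearing version even from cells thought to lack the receptor, possibly by competing for nonspecific contacts. Receptor binding is then overstated.

If you chose EPSP decay, SK-blocked cells would correspond to those receptor-free cells, and CK2 inhibitors can indeed slow decay in them. Regulation of NMDA receptors is one possible reason. After 75 minutes in TBB, the EPSP may be too prolonged for the agonist to add much, although it still roughly halves SK current. Dividing by baseline would erase the warning, and you would wrongly declare CK2 necessary.

Please make apamin-sensitive tail current the endpoint. Use perforated patch in 1 μM TTX and 10 μM XE-991, with 100 ms steps from −50 to +10 mV. Finish each cell in 100 nM apamin, and calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin). If CK2 is required, both TBB and a second inhibitor, 10 μM TMCB, should move F toward 1 relative to vehicle. Since reports of the baseline slowing conflict, also compare raw decay constants and test a TBB wash-in after apamin before offering EPSPs as support.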